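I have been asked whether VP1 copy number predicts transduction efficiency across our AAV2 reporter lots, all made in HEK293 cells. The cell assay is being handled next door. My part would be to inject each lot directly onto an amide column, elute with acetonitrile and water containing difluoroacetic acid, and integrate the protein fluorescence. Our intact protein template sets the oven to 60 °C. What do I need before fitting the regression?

Above all, I need a horizontal axis that really represents VP1, and the template won't give me one. At 60 °C, VP1 runs into VP2 and some of its area gets counted as VP2. That cuts the apparent VP1:VP2 ratio roughly in half and can flip which looks more abundant. I could see three peaks, get tight replicates, and still fit the wrong numbers.

Near 25 °C, the pair elutes later and separates almost to baseline, possibly through stronger partitioning into the water-rich layer on the packing. So the oven setting comes first.

I should then find VP3, a minor peak that might be modified VP3, VP1 and finally VP2. For each lot, I'll divide the VP1 area by the sum of all four areas and multiply by 60. Without calibration, my axis has to read "apparent VP1 copies per capsid." Intact mass spectrometry can check the VP1 and VP2 ranking, which it preserves despite overlap.

I'll measure every lot at 25 °C and put only those values into the regression.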